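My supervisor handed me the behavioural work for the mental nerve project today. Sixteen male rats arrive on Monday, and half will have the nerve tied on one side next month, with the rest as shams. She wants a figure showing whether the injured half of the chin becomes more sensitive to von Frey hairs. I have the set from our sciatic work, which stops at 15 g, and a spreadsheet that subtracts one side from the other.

They'll just sniff the hairs unless occupied, so training comes first: up on their hind legs, eating biscuit from my hand without pausing. That puts average thresholds somewhere near 16–32 g, beyond my stiffest hair. I must extend the set to 40 g.

The spreadsheet also needs changing. If the healthy side's threshold creeps upward after surgery, subtraction shows "hypersensitivity" although the tied side never moved. I'll graph the sides separately against their baselines and the shams. There isn't much evidence behind these expectations, so my own preoperative readings must confirm the range.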